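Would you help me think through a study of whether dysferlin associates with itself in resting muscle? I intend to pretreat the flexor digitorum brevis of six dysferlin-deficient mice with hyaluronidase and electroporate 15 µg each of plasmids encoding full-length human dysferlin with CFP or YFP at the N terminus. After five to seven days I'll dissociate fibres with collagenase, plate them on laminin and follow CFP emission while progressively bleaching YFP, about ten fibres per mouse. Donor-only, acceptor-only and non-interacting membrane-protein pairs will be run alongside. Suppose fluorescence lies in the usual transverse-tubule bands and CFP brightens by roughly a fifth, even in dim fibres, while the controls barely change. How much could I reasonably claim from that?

Let's turn the brightening into a number first. If CFP rises from 1 to 1.2, our apparent FRET efficiency is 0.2/1.2, or about 17%. That is substantial, given that transfer needs separations below roughly 10 nm and some donors will be paired with other donors.

Could we get it simply by crowding proteins into transverse tubules? Random encounters would need roughly thousands of acceptors per square micrometre, and their contribution should fall towards zero as expression falls. Our signal persists in dim fibres, and the non-interacting pairs barely respond. Provided those pairs occupy the same membranes at comparable levels, crowding is a poor explanation. The single-colour controls likewise argue against CFP changing by itself or bleached YFP appearing in the cyan channel.

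Next we should ask whether the tags make dysferlin behave abnormally. They sit beside the first C2 domain, so they could affect its calcium or lipid binding. To overturn our reading, though, they would have to create an association that native dysferlin lacks. We are adding about 27 kDa to a protein of roughly 237 kDa, at the opposite end from its membrane anchor, and the fusion reaches its usual bands, which argues against gross misfolding. Fluorescent proteins can dimerise weakly, but the same tags on our control pairs should reveal that. A tag-made interaction is therefore unlikely, although normal localisation does not prove normal repair function.

We can reasonably claim that tagged full-length dysferlin self-associates, or occupies a common molecular complex, at the transverse tubules of resting, living muscle fibres, and that native dysferlin probably does too. We cannot distinguish direct contact from a bridging partner, or read 17% as the fraction associated. A linear plot of CFP gain against YFP loss would be consistent with dimers, while curvature would suggest larger assemblies, but neither would show that association is needed for membrane repair.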